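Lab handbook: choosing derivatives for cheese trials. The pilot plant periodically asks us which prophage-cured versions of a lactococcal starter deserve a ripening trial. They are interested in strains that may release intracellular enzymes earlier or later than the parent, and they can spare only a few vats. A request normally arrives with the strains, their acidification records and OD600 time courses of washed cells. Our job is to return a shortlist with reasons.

Candidates are usually ranked by clearing in Triton X-100 at 30 °C, which can eliminate useful strains because detergent masks membrane-dependent differences. Plain buffer at that temperature often produces too little lysis for ranking.

1. Prepare three or more independent cultures of every candidate and the parent, so that rankings can be checked against biological variation.
2. Harvest near OD600 0.6, wash, and adjust to 0.7 in 50 mM potassium phosphate, pH 7.0, to give comparable non-growing suspensions.
3. Test each at 30 and 37 °C, both with and without 0.05% Triton. Always retain the 37 °C pair, because its detergent-free half speeds lysis while avoiding masking by Triton.
4. Record OD600 every 15 minutes and convert blanked values to 100 × (1 − ODt/OD0), which corrects for starting density.
5. Shortlist strains that differ from the parent within a condition on two separate days, looking first at warm, detergent-free buffer. A tie in Triton or between flat curves does not justify rejection.
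6. Mark the shortlist as provisional. This approach derives from a single strain family, and only the vats can show whether a difference carries into cheese.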